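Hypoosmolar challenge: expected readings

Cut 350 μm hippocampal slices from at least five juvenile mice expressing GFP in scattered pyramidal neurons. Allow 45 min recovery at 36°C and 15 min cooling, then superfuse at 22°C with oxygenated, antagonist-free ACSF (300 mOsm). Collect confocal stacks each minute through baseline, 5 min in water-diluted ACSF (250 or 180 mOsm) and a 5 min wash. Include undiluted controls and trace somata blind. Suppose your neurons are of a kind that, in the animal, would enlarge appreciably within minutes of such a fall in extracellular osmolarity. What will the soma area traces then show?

A misleading result with flat controls would require something that changes the response to dilution without disturbing resting size. Temperature is one candidate, because cooling to 22°C slows the solute loss that limits swelling. To create a response that is negligible at body temperature, however, cooling would have to suppress regulation that normally cancels water entry almost as it occurs. These neurons are stipulated to swell within minutes in the animal, so their regulation is not that effective. Cooling may alter the rate and amplitude, but water still crosses membranes readily at 22°C.

The opposite error would be a falsely flat trace. Neurons injured during cutting could already be swollen or leaky, remaining stable in controls yet unable to respond. That would have to affect most of the sampled cells, whereas such injury is concentrated near the cut faces. Smooth, GFP-retaining somata deeper in recovered juvenile slices should have functioning membranes and room to expand.

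Slow solution exchange would also escape the undiluted controls. At ordinary superfusion rates, though, the bath turns over in roughly a minute or two, and diffusion to confocal imaging depths takes seconds to tens of seconds. This should round off the onset without hiding a five-minute challenge.

The traces should therefore show soma area rising within the first minute or two and continuing upward or beginning to level off by five minutes. Rough estimates are a few percent at 250 mOsm and around 10% at 180 mOsm, below the ideal equilibrium area increases of about 13% and 41% for uniform expansion. Area should fall towards baseline during the wash, perhaps incompletely after the stronger challenge, while undiluted controls remain essentially flat.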